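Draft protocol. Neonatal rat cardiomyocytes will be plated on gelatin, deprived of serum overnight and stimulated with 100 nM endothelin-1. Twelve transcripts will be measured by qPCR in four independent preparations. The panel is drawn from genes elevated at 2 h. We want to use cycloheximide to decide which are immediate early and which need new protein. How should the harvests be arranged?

Comments. The time used to pick the panel could easily become its only endpoint, leaving the start of the response unwatched. Systems compensate while we wait, and a real difference can close before anyone measures it. Bacteria in fish-tank water, for instance, can resemble controls soon after antibiotic dosing ends, possibly because water exchange flushes away the evidence.

Here the perishable difference is the inhibition by cycloheximide. The drug also activates stress kinases and stops feedback repressors being made, which probably lets delayed RNA catch up. Some transcripts lose 20–80% of their induction at 1 h yet look unaffected at 2 h, even when the drug alone does little. A lone late harvest would wrongly make them immediate early.

1. Find each transcript's first rise with endothelin-1 alone at 0.5, 1, 2 and 4 h.
2. At that time and later, typically 1 and 2 h, collect untreated, stimulated, drug-only and combined wells. Add 20 μM cycloheximide 10 minutes before stimulation.
3. Call a transcript immediate early only if inhibition stays below 20% from its first rise.
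4. Call early inhibition of 20–80% probable second phase, however complete the recovery.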